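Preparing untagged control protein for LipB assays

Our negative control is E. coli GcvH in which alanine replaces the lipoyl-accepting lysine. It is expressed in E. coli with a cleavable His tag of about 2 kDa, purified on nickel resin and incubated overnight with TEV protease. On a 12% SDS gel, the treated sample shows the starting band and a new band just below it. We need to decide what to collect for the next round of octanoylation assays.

Read the lower band as protein that has lost its tag. A faster GcvH band needs more thought when the protein can be acylated, because octanoylated His-tagged GcvH runs below the apo form on 12% SDS-PAGE despite being 126 Da heavier. This variant has no acceptor lysine, so that explanation does not apply, and the normal cleanup can proceed.

1. Compare the digest with the untreated sample, because the remaining upper band shows roughly how much is still uncut.
2. If much remains, add fresh protease and incubate longer to improve the yield.
3. Remove excess imidazole by dialysis or desalting, so that tagged material can bind nickel again.
4. Pass the digest over nickel resin and collect the flow-through. The resin retains uncut protein, free tag and the protease if it is His-tagged.
5. Run the flow-through beside the starting material to confirm that only the lower GcvH band remains.
6. Measure the concentration and freeze small aliquots, so that the control can be matched to the test protein without repeated thawing.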